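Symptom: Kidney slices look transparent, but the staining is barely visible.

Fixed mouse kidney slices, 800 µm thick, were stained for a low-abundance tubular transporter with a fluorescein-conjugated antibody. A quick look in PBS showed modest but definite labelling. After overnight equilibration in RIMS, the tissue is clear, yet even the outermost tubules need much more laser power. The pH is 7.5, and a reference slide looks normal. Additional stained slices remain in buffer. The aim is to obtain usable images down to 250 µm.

**Likely cause.** The mountant is dimming the dye. Fluorescein is a xanthene, and this family loses brightness in iohexol (Histodenz) in a concentration-dependent way. At around 80-88% w/v, RIMS contains a great deal of it. Strong labels can tolerate the loss, but marginal ones may not.

**Unpromising fixes.** Antifades slow bleaching, which does not appear to be the problem. Media based on other iodinated contrast agents also lower the signal.

**Remedy.** Replace much of the iohexol with other index-raising solutes by changing to OPTIClear (32% iohexol, refractive index 1.47-1.48).

1. Stir 2.0 g N-methylglucamine, 3.2 g iohexol and 2.05 mL 2,2'-thiodiethanol into a small amount of water until dissolved. Correct the pH to 7-8 using hydrochloric acid and top up to 10 mL.
2. Take baseline images of the additional slices while they are still in buffer.
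3. Cover a washed slice with three or more times its volume of OPTIClear and shake gently at 37 °C. Six hours is generally enough at this thickness. Equilibrate another in RIMS for reference.
4. Mount each in its own bath solution and promptly photograph the original tubules at the baseline settings.
5. Subtract background from each reading, then divide the value in medium by the value in buffer. Choose outer tubules for this retention ratio, because deeper ones benefit from clearing and conceal the loss.
6. Confirm that labelling exceeds background at 250 µm and still does after a realistic waiting period.
7. Process the batch in whichever medium is brightest while reaching that depth, with matched soaking times. Keep slices in PBS afterwards, since they fade if left in the medium.

**Limits.** Expect partial improvement, because some iohexol remains. Support comes chiefly from dye measurements and human brain, so rely on your own kidney readings. If restaining is possible, consider the non-xanthene Alexa Fluor 647, which also escapes much of the kidney's autofluorescence.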